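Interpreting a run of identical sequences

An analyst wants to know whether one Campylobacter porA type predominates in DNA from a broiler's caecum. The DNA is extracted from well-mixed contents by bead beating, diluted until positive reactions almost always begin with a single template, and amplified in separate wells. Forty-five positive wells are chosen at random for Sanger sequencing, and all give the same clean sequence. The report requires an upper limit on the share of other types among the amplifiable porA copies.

Identical results are unsafe evidence of dominance when they come from picked colonies, because abundant types can grow without being picked. These sequences came from molecules sampled directly from caecal DNA, so colony selection played no part. Use the standard one-sided 95% limit, 1 − 0.05^(1/n). For n = 45, it is about 6.4%. Report that the detected type predominates and that other types together make up at most about 6.4% of amplifiable porA copies, with 95% confidence.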